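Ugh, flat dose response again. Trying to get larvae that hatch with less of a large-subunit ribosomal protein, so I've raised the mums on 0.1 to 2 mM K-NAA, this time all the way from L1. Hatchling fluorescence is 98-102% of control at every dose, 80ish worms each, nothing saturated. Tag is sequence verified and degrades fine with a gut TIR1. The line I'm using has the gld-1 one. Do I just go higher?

No, I'd change the TIR1 driver. The gld-1 one can leave hatchling ribosomal protein untouched even at high doses. A flat response over a 20-fold range suggests auxin isn't limiting, and the gut result shows the tag works. Strong germline depletion of a ribosomal protein from L1 should also make the mothers sterile, so if they're fertile, you're probably removing very little.

I'd consider these causes, in order:

1. TIR1 is in the wrong part of the germline. The gld-1 construct is mainly active distally and fades towards the oocytes, so protein made later may still reach the egg, though weak expression could also explain it. Cross in sun-1p::TIR1, which covers oocytes and early embryos, with mex-5p::TIR1 as a fallback.
2. TIR1 is silenced or was lost in the cross. Genotype it and check its fluorescent marker, if it has one. Germline transgenes can go quiet, so thaw an early stock or recross if needed.
3. Depletion works, but the hatchlings hide it. Mothers may make fewer eggs with normal ribosome content, or embryos may replace the protein. Brood counts will help reveal the first, while the second would call for a TIR1 that stays active in embryos.

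To tell these apart, image the distal gonad, oocytes and early embryos in treated and untreated mothers. A dim distal gonad with bright oocytes points to the first cause, no loss anywhere to the second, and dim early embryos with normal hatchlings to replacement. Put your gut TIR1 strain on the same plates to check the batch.

With the new driver, start at L4 so the germline develops first, and try 0, 0.01, 0.05, 0.25 and 1 mM for about 24 hours. With IAA, 0.25 mM is a good starting point, but K-NAA and your subunit may differ. Discard the earliest eggs, and score brood size and hatching alongside fluorescence, since the useful window may be narrow. Include a tagged strain without TIR1 to catch auxin-independent depletion.

Aim for a drop of just 10 to 15%, which can be enough to slow early growth. Measure fluorescence per body area at hatching and growth over the first six hours, because both largely recover during L1.

If you only ever get normal larvae or sterility, try shorter pulses in adults, then maternal RNAi diluted with empty vector, bearing in mind that it carries over into the progeny.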